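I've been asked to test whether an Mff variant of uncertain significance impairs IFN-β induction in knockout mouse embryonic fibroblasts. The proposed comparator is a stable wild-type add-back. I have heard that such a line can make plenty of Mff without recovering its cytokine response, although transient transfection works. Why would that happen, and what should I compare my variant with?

The immediate cause is known. In the stable cells that fail, Mff is heavily phosphorylated on the AMPK site S146, counting by isoform 8, and this blocks its antiviral activity. Transient Mff is only partly phosphorylated. S146A cannot be phosphorylated there and rescues even as a stable line. What pushes phosphorylation up in stable cells has not been worked out, so I shouldn't blame puromycin or assume every line is affected.

Could I just use an S146A background? It gives no obvious fission, and I would be testing a double mutant. I'd rather keep the variant as it is.

Could a phospho-blot approve the comparator? No, there is no accepted cutoff, though I'll run one with total Mff to investigate any failure. Expression and morphology can't approve it either.

I'll express both constructs transiently, without selection, at 1.25 µg total DNA per well. Then I'll transfect 1 µg/mL low-molecular-weight poly(I:C) and measure IFN-β mRNA over unstimulated wells at 8 h. I'll judge the variant once the wild-type construct clearly beats empty vector and approaches normal fibroblasts.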